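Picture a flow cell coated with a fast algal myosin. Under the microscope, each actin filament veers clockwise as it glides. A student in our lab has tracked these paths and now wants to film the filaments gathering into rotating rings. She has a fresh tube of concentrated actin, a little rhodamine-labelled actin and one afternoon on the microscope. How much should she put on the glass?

Most people would load plenty, since rings arise through collisions. But filaments first stream along the perfusion direction and must curve out to close into rings. Crowding seems to stabilise those streams, so rings become late and scarce well before the glass is full. She should aim for about 15 filaments/µm², near the onset of collective motion, checking by dividing her labelled count by both area and labelled fraction. Expect mature rings about ten minutes after adding ATP. That target rests mainly on one motor, so if streams persist, she should try less actin.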